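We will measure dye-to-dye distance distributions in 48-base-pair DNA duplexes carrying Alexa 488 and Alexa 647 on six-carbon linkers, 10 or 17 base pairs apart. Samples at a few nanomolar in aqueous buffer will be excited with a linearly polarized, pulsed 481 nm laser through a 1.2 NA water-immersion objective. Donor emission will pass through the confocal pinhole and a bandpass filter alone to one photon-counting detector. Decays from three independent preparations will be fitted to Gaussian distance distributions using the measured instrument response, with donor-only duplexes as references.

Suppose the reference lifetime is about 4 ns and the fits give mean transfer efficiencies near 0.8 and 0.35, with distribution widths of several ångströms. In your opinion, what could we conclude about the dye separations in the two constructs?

A hidden error could arise from polarized excitation without a magic-angle analyser, which lets donor rotation add a fast component resembling transfer at short distances. For detection along the excitation axis, the decay is multiplied by approximately 1 + r(t)/2, where r is the anisotropy, and the high aperture reduces this further. Tethered Alexa 488 loses most of its anisotropy within roughly a nanosecond, leaving an early excess of roughly 10 to 15%. The donor-only reference shares this factor, so carrying its full decay shape into the fit largely cancels it. Even uncorrected, it should shift the means by only an ångström or two, although widths are more vulnerable.

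Donors lacking an active acceptor could also masquerade as long distances. A modest fraction would distort widths, particularly at 17 base pairs, and should be fitted, but it would hardly create the contrast between 0.8 and 0.35.

Taking a Förster radius of roughly 53 Å, R = R₀(1/E − 1)^(1/6) gives separations of about 42 and 59 Å, each uncertain by a few ångströms. These are clearly distinct and consistent with B-form DNA plus linkers. The widths are compatible with tether flexibility, but remain apparent values that include orientational and fitting effects.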